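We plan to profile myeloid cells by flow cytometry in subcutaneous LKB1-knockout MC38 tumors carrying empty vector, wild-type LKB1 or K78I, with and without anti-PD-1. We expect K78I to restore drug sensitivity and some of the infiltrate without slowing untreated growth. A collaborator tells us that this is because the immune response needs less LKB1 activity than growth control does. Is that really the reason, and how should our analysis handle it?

**Premise.** That explanation is possible but unproven. K78I will be analyzed as partly active, given its reported activity of around 10%, so its rescue cannot establish kinase independence.

**Groups.** We will add inactive D194A and match LKB1 protein across the expressing lines.

**Comparisons.** Myeloid infiltration, growth and drug response will each be compared separately against empty vector and wild type.

**Decision rule.** For outcomes that wild type restores, rescue by both mutants will support kinase independence. If K78I rescues and D194A fails despite normal localization and partner binding, we will report that residual activity probably suffices.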